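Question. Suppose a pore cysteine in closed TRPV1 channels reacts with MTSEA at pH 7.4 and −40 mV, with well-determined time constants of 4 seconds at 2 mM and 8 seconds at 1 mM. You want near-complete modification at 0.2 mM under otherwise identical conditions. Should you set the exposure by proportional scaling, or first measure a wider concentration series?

Model answer. Extrapolating from a plentiful input can mislead when much of it is spare, as with bloodstream trypanosomes, which grow normally on a fraction of their mitochondrial ATPase. Pore modification can also have reagent to spare, apparently when slow cysteine exposure puts a floor under the time constant. Scaling then exaggerates the effect of dilution.

For that to apply, halving the concentration must less than double τ. Here it doubles exactly, so the line of τ against 1/C passes through the origin, and further dilution only moves away from saturation.

Use proportional scaling. At 0.2 mM, τ should be 40 seconds, so apply reagent for four to five time constants, or 160 to 200 seconds in total.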